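In 5 mM calcium, carboxylated yeast mannan binds a human lectin poorly compared with the unmodified polysaccharide. More calcium narrows the gap without changing the unmodified form's signal, possibly by screening charges. Part of the apparent defect belongs to the buffer.

Likewise, pretreating an aperture with an oil mixture containing silicone lets pure lipid membranes seal, while a lipid-polymer blend reportedly leaks, perhaps because leftover oil disturbs its packing. In each case, a preparation suited to the familiar material makes the newcomer look worse.

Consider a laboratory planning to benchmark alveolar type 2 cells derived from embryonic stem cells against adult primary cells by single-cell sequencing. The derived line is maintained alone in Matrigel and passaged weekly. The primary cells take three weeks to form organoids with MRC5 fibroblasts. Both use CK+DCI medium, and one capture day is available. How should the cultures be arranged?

These populations have different requirements, so imposing either routine on both risks measuring tolerance of that routine. Fibroblasts correspond to the buffer or oil, and the derived line is the newcomer. Its iPSC-derived counterparts lose SFTPC within a week beside MRC5, and a subset becomes KRT17-positive. Embryonic lines may do likewise and be judged poor models.

The membranes can share another oil, but these primary cells cannot do without fibroblasts in this medium. Keep the derived line feeder-free, using a separate one-week coculture to test for marker drift. Seed 5,000 primary cells with 50,000 fibroblasts per insert 21 days before capture. Plate derived cells at 400 per µL of Matrigel about seven days before, aiming for equal confluence, and report the differing feeders and durations.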